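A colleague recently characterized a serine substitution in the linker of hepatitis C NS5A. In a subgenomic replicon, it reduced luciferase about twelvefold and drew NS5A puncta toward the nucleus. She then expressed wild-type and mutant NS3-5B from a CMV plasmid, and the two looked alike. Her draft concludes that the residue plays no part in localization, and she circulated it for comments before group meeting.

The conclusion goes beyond the data. Her plasmid images support only "no detectable difference in this expression system." They neither predict normal localization during replication nor exclude mislocalization as a cause of the defect. Even for S225A, which clusters in replicons, plasmid reports disagree for unknown reasons. A positive result would also have needed checking, since some mutants cluster from T7 plasmids but not in replicons.

The essential missing comparison is with unrelated replicons that are just as impaired. She should return to the replicon and add preferably two such mutants, for example in domain II. Nearby linker mutants are less decisive because they may act through the same mechanism. To establish the match, she should divide luciferase at imaging by the four-hour reading, express that relative to wild type's ratio, and confirm comparable losses of viral protein.

She should then fix these, her mutant, wild type, a phosphomimetic and a polymerase-dead control together, 72 to 96 hours after electroporation. Co-staining NS5A with NS3, double-stranded RNA, PI4P or lipid droplets will show whether other components follow. In randomly selected positive cells, she should score position as each punctum's shortest distance to the nuclear edge and abundance as punctum number, keeping separate per-cell summaries.

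If the impaired controls look like wild type while her mutant shifts inward, reduced replication is an insufficient explanation. If they shift too, she has not shown specificity. Fewer PI4P puncta would be less persuasive than redistribution, as matched controls can lose them too. Neither outcome proves that position causes the replication defect.

Cells carrying weak replicons may reach confluence sooner, so she should also mix separately electroporated wild-type and mutant cells on one coverslip. Domain III SNAP and CLIP tags will distinguish them, provided replication is unaffected.

The CMV result can stay as complementary evidence. Should another expression system contradict it, she should run both in parallel with their own wild-type controls. Results from other labs are mixed, so she should check the whole comparison across independent experiments before rewriting.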